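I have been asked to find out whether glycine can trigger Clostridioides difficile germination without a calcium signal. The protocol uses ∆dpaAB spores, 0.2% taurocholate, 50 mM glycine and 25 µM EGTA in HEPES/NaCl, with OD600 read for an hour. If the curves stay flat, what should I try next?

Too little glycine is the obvious worry, but 50 mM is enough for these spores. What bothers me is removing a whole component to abolish one function. Anything sharing that component also fails, and the intended function gets all the blame. Trimming a protein's docking motif can similarly impair the phosphorylation that docking needs, exaggerating the apparent loss of affinity.

Here EGTA would take background calcium along with any signal, and I would wrongly call the signal essential.

Germination appears to need low-micromolar calcium, probably as a cofactor, well below co-germinant doses. So I would next use ordinary buffer with no added calcium, expecting a 10–15% drop. Separately, I would titrate EGTA over 0–50 µM, then test the lowest blocking dose with and without equimolar CaCl2, beside untreated and calcium-only wells. Rescue without stimulation by calcium alone would support the trace role.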